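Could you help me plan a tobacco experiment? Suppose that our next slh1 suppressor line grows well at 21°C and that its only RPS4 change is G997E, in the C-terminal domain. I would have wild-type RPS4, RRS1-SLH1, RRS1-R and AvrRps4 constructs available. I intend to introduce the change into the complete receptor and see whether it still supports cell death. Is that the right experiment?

Yes, the complete receptor with its partner is the right test.

I would ask for more if the change lay in the TIR domain. There, substitutions such as A38V and L101F still allow tobacco death in full-length RPS4 with RRS1, although they abolish death triggered by residues 1–250 alone. Those candidates need the fragment tested before anyone calls them passengers. Your change is at residue 997, far beyond the end of that fragment. A 1–250 construct from your allele would be identical to wild type and could tell you nothing about it.

Make full-length G997E and coinfiltrate it with RRS1-SLH1. In separate patches, combine it with RRS1-R and AvrRps4. Place the corresponding wild-type RPS4 mixtures on the same leaves. Collect tissue for an immunoblot after two days, and score the patches after three.

Loss of death with normal accumulation would show a defect in this assay. To tie the mutation to suppression, follow with crosses to rrs1-1 and rrs1-1 rps4-21, looking for stunted, high-PR1 F1 plants at 21°C from the first only. Go ahead with the single full-length construct.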